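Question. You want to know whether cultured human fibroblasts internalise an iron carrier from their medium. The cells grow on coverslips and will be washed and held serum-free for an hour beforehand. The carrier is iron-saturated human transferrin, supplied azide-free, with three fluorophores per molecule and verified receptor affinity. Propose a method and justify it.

Model answer. Competition from serum transferrin is dealt with by the serum-free hour.

A labelled carrier raises a different issue, because the signal follows the vehicle. Real traffic may be missed if a few sparsely labelled vehicles bring an enormous load, or if the label prevents docking. Either might explain why ferritin-GFP, with roughly one tag per thousand iron atoms, can be invisible in fly glands that apparently use ferritin iron. There, one must test for rescue of iron-starved tissue.

Neither condition holds here. Three fluorophores accompany just two iron atoms, and the conjugate binds its receptor, so ordinary imaging is appropriate. Incubate at 37 °C for about fifteen minutes, chill, strip surface-bound protein, fix, and score fluorescent endosomes against cells given excess unlabelled transferrin.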